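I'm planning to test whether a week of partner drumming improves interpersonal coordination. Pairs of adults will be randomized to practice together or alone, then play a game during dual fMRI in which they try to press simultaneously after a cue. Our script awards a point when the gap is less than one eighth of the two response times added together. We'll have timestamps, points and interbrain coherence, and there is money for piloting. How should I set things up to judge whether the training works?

The margin in this game grows with response time (RT). A pair averaging 0.4 s is allowed 100 ms, while a pair averaging 2 s is allowed 500 ms. If drumming together merely teaches people to wait, they can earn more points without pressing any closer. Simply racing often wins too, so points alone cannot tell you whether training works.

Begin by piloting your present script, since labs have had mixed results with this game. Plot RT distributions and raw gaps alongside points, and see how many pairs race and how often they win. Then rescore trials from racers who never played together, to estimate what speed earns without adjustment to that partner.

If racing is rare or seldom wins, keep the script and report how often it occurred. If it is common and often wins, try the following, since you want deliberately timed presses.

1. Measure each RT in seconds from the cue.
2. Below 1.6 s, compute A = (exp(RT) − 1)/2.5. Otherwise, use A = RT. The constants give a nearly smooth join and aren't known to be optimal.
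3. Give a point when |RT1 − RT2| < (A1 + A2)/8, leaving the gap in raw time.
4. Start each trial with 5 s for planning, use a 6 s timeout, and penalize premature and missing presses.
5. Tell both groups that responding fast makes the task harder, without disclosing the formula or breakpoint.
6. Pilot again.

This version has been used with men in dual fMRI, so other participants may behave differently. Whether it reduces racing, improves coordination or alters coherence is still unknown.

It also leaves slow pairs their wide margins, which matters most for your comparison. Report each group's raw gaps and RTs together, because even a small gap doesn't prove coordination. If the partner-trained group is slower and wins more without smaller gaps, do not credit the training with closer synchrony.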